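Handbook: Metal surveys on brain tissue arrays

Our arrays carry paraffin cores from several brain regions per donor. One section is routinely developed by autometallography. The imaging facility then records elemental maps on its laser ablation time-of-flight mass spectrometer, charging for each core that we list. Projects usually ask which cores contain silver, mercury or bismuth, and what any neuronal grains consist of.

1. List unstained cores as well as stained ones. The stain needs reactive inorganic deposits, but the spectrometer counts any chemical form, so omitting pale cores undercounts metal despite the stain's greater sensitivity.
2. Use consecutive sections, with a known positive and a counterstain-only slide. These controls expose failed development and pigment that resembles grains.
3. Read maps with the staining scores hidden, against blanks and nearby tissue. Discount core rims, because cut edges can give false signal.
4. Tabulate all four pairings of results. Signal without grains suggests an unreactive form, while grains without signal suggest deposits below the instrument's limit. Record double negatives as "undetected."
5. For each region, divide map-only cores by all unstained cores, using one core per donor, and add a binomial interval. Half or more is a tentative expectation for the locus ceruleus, but other regions need their own estimates.
6. Before labeling grains as silver, pretreat another section with potassium cyanide under our cyanide safety rules, then develop it. Maps only nominate candidates. Cyanide strips silver, so remaining grains implicate mercury or bismuth.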